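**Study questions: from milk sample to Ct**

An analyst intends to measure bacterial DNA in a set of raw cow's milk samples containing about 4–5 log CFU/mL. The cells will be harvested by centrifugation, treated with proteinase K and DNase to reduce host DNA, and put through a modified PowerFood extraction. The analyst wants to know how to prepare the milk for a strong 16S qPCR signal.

**1. Why is it a poor default to spin first and then clear the casein with a quick, small dose of EDTA?**

It yields a weaker signal. Under these conditions, treating the whole milk with tenfold more EDTA ahead of the spin lowers Ct by just under two cycles. The pellet also no longer looks clotted.

**2. Does that improvement prove that casein interferes with proteinase K?**

No. EDTA does disperse casein micelles by chelating calcium, and reduced interference is one candidate explanation. However, the dose and the exposure time also increase, and those could account for the benefit. The analyst gets the improvement whichever explanation holds.

**3. What exactly should the analyst do?**

The analyst should start every sample in the set by blending 45 mL of milk, 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL of TE buffer. The mixture is then centrifuged at 4 °C for 20 minutes at 13,000 × g, the fat is removed, and the pellet goes on to depletion and extraction.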